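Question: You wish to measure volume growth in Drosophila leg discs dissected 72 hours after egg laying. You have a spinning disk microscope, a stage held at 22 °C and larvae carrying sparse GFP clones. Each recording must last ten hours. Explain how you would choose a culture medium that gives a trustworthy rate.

Model answer: The tissue must grow for hours without the rest of the animal. Supplying nutrients and hormones may be insufficient, because the body also destroys inhibitors that could otherwise persist around an explant.

Larvae enzymatically clear adenosine, which can inhibit fly cell proliferation and probably limits young wing discs in culture. Leg discs of this age may share the problem, in which case their growth would be underestimated despite a normal appearance.

I would start with Grace's medium at pH 6.6–6.7, containing 5% serum and 20 nM 20-hydroxyecdysone, and add adenosine deaminase at 8.3 ng/ml. I would omit methoprene, which reportedly does not help young wing discs. Since the enzyme's benefit is reported for wings, I would test sibling leg discs with enzyme or vehicle, comparing hourly volume growth and late mitoses. Only after that would I consider missing insulin or an intrinsic limit as the explanation for a plateau.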